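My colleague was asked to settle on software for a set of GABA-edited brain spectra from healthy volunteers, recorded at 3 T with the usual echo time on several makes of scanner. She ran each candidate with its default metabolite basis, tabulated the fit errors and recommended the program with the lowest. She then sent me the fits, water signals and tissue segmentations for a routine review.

The table cannot support the recommendation. Her bases omit macromolecules, which contribute around half the peak being measured. A program can achieve a tiny error by stretching GABA across them and an unrelated signal at 3.2 ppm. Its estimates will probably run high and follow individual differences less faithfully than those from a stricter, uglier fit.

I asked her chiefly to draw the average data, components, baseline and residual for each manufacturer. Any program whose GABA extends over 3.2 ppm, or whose baseline bulges into the peak, should lose its place. Where possible, she should refit with a stiff baseline and a 3.0 ppm macromolecule Gaussian (two protons, 14 Hz at half height), sum it with GABA, and check that it also stays narrow.

Next she should test whether estimates increase with grey matter fraction, as GABA does. That means taking water-scaled values before tissue correction, rescaling each site to the overall median, dropping bivariate outliers and comparing rank correlations by resampling volunteers. This evidence is indirect, and sixty people leave each correlation uncertain by about ±0.25, so the drawings should decide close cases.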